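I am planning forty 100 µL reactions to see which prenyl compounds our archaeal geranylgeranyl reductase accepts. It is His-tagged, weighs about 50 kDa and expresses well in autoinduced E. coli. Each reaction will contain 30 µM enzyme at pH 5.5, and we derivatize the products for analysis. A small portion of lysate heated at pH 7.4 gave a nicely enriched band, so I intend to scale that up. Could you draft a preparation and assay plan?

Change the preparation to unheated metal-affinity purification. Your gel shows that the enzyme survives heat at pH 7.4, but heat-enriched reductase can largely precipitate at pH 5.5, making accepted compounds appear inactive. Heat may subtly damage it, or leftover host material may aggregate with it. The cause is unproven and the evidence comes from one enzyme, so step 5 matters.

1. Calculate the requirement as mg = µM × mL × kDa / 1000. You need 30 × 4 × 50 / 1000 = 6 mg. At roughly 0.15 mg per mL of optimized culture, that means 40 mL. Grow extra for controls and losses.
2. Lyse the cells in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, and clarify.
3. Bind the enzyme to cobalt resin tips with enough total capacity, and wash with neutral buffer. Loose cobalt or nickel resin should also serve.
4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting at pH 5.5 costs recovery. EDTA brings stripped metal along and is unsuitable for enzymes needing chelatable metals. Imidazole at about 240 mM also elutes well, but can disturb derivatization and product recovery, so test it or desalt.
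5. Before committing the batch, hold an aliquot at 30 µM, pH 5.5 and 37 °C for 80 minutes. Centrifuge it and compare equivalent amounts of supernatant and pellet by SDS-PAGE. Continue if the enzyme stays dissolved and a parallel reaction converts a known substrate.
6. Keep the stock neutral until you assemble reactions containing 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and incubate at 37 °C for 80 minutes. Measure the pH of a complete mixture, since the eluate contributes buffering.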